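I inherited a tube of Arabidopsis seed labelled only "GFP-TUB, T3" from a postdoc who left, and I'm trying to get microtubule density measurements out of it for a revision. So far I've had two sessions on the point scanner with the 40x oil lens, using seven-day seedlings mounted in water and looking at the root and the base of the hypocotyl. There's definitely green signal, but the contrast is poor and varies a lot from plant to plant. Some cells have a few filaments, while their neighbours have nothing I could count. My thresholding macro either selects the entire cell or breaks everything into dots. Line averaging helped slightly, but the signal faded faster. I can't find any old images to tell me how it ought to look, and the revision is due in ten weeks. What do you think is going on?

I suspect you are imaging difficult tissues in a line with uneven expression. GFP-tubulin often gives a high soluble background in roots, and the hypocotyl base has stopped growing by day seven and has sparser arrays. Your T3 may also be segregating or silencing.

1. Change the tissue first. Image the upper hypocotyl of three-day-old, dark-grown seedlings, just beneath the outer epidermal wall. Crisp arrays there mean the reporter works.
2. Check the line. Sow about 50 seeds and score fluorescence. Roughly a quarter dark suggests segregation, while patchiness within plants suggests silencing. Keep uniform, moderate expressers, and ask the postdoc or sequence the insert to identify the construct.
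3. Improve the optics. Oil lenses lose contrast with depth in water, so try a 63x water lens, 1 Airy unit and 80 to 100 nm pixels. Use low power and a spacer to avoid bleaching and squashing.

Leave the macro until you can trace filaments by eye. Then project only the cortical slices, apply background subtraction and Fiji's Tubeness filter, and validate against manual counts of filaments crossing a line. Poor contrast can otherwise masquerade as low density.

Request an established GFP-TUB6 line now as insurance. If the revision needs roots or a mutant background, use whole-mount tubulin immunostaining, since crossing to homozygosity won't fit into ten weeks.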